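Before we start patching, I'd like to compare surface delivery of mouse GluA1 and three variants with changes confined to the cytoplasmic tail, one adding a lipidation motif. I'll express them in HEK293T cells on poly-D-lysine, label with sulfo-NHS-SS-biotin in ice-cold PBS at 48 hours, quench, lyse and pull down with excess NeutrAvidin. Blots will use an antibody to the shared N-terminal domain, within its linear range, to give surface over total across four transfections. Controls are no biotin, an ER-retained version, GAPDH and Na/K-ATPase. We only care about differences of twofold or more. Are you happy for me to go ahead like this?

Because all your changes are in the cytoplasmic tail, the four proteins present the same extracellular lysines to the biotin reagent and the same N-terminal epitope to the antibody. That removes the two most direct ways a variant could appear to traffic differently just by being labeled or detected differently. Surface over total accounts for ordinary differences in expression, and excess NeutrAvidin with linear detection keeps the ratio from being compressed.

Labeling of internal receptor would be more serious, since overexpressed GluA1 can build up a large ER pool. Cold labeling with a membrane-impermeant reagent, followed by quenching, limits that, and GAPDH and the ER-retained construct would reveal it if it occurred. The no-biotin sample covers sticking to the beads, Na/K-ATPase shows whether surface recovery is comparable, and poly-D-lysine helps keep the cells attached through the washes.

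The lipidation variant deserves a moment's thought, because an added lipid can change detergent solubility, and selectively losing surface receptor during clearing would lower the ratio. But GluA1 is already a multipass membrane protein that is palmitoylated and readily extracted from HEK cells in ordinary receptor lysis buffers. To manufacture a twofold effect, the motif would have to make at least half of the surface pool insoluble while sparing the internal pool. That is possible in principle, but nothing here makes it likely enough to warrant a separate extraction study. If the lipid instead holds the receptor in the Golgi or stabilizes it at the membrane, that is a real difference you want to see.

The measurement gives the steady-state surface fraction, reflecting both delivery and removal, which is the useful quantity to have before patching. Four independent transfections should give you a reasonable chance of resolving twofold differences with ordinary blot variability, and you aren't asking the method to separate subtler ones. Whether the surface receptors conduct normally is something the recordings will answer.

I'm happy for you to go ahead as you've described.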